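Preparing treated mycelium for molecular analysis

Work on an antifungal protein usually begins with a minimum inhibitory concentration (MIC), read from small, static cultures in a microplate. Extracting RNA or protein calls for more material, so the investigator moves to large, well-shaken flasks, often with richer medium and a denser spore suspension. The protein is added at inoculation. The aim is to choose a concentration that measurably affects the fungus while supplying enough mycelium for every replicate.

The telling detail is that the MIC comes from still wells, while the spores will meet the protein in shaken flasks. Across this change, about one sixtieth of the MIC can abolish growth, and about half as much can reduce biomass by some 95%. Extra nutrients and spores offer no assured protection. The conventional tenth or fortieth may therefore produce nothing, however many flasks are used.

Find the dose in the final vessel, keeping volume, agitation, medium, inoculum and duration as planned. Include an untreated culture and twofold dilutions spanning MIC/16 to roughly MIC/1,000, and continue in either direction until partial growth is bracketed. Weigh the harvests and take a dose that inhibits consistently but leaves usable material. Required mass divided by yield per flask, rounded up, gives the flasks per replicate.

When the acute response is the subject, grow the mycelium first and expose it briefly.

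The shift in potency is unexplained, and evidence for it is limited. It should not be assumed for other antifungals, solid media or infected hosts.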